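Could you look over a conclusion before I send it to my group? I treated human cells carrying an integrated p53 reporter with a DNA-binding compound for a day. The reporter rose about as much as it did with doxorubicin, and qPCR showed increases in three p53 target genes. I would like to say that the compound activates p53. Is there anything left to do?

Yes, repeat both assays in matched wild-type and p53-knockout cells. Intercalators that destabilize nucleosomes, doxorubicin included, can activate integrated reporters without p53. At least one also induces endogenous targets that way, so your assays could agree for the wrong reason.

Include etoposide, which damages DNA without evicting histones and should activate the reporter only in wild-type cells. Compare each line with its own vehicle control. If knockout abolishes your compound's response, call it p53-dependent. Persistent induction shows a p53-independent component. Findings differ between labs, so let this check decide for your cells.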